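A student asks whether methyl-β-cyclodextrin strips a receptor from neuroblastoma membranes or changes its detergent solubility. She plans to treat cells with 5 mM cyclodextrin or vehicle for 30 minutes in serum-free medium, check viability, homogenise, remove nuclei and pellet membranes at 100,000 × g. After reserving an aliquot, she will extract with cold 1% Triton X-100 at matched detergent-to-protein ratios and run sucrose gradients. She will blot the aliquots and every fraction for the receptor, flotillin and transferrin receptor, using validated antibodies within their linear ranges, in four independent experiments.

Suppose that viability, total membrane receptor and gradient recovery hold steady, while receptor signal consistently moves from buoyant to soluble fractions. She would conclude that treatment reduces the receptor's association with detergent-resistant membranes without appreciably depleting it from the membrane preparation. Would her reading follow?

Receptor that disappears from buoyant fractions has several possible destinations. It could leave the cell in shed vesicles, be degraded, or be discarded with the nuclei or the high-speed supernatant. Any appreciable increase in those losses should lower the signal in the aliquot reserved before extraction. That signal holds steady, and substantial replacement by new synthesis is unlikely within 30 minutes. Stable viability also argues against selective loss of damaged cells.

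The receptor could instead move into endosomes, which would pellet alongside plasma membrane at 100,000 × g. An unchanged total therefore cannot establish unchanged surface abundance. Her conclusion, however, refers only to the membrane preparation, so internalisation would not contradict it.

During extraction, a higher detergent load could solubilise more receptor regardless of treatment, but the detergent-to-protein ratios are matched. Cholesterol removal does leave less lipid for the detergent to act on, although that is part of how treatment may change solubility. Residual cyclodextrin could bind Triton, but most is discarded with the medium and supernatant. On the gradient, receptor might aggregate, stick to the tube or escape detection, creating an apparent shift in proportions. Steady recovery, linear blots of every fraction and a corresponding gain in soluble signal weigh against all three.

The remaining risk lies in interpretation. Cold Triton can reorganise lipids, so flotation does not demonstrate residence in rafts in living cells, and cyclodextrin can remove lipids other than cholesterol, although results on this differ between labs. She claims neither native rafts nor a cholesterol-specific mechanism. Flotillin and transferrin receptor will show whether the gradients separate resistant from soluble material. If flotillin also shifts, that would suggest broader disruption of resistant membranes, which remains compatible with her statement.

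The receptor is thus adequately accounted for, and the risk that hidden loss explains the result is low. Her reading follows with good confidence, and she should go ahead as planned, concluding that treatment reduces association with detergent-resistant membranes without appreciably depleting the receptor from the membrane preparation.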